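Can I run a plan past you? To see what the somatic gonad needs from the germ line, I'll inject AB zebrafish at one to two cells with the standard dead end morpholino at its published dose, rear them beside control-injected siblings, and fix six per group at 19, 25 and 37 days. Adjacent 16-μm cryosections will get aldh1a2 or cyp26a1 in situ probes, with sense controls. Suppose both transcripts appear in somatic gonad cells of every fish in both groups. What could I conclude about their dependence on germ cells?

Your inference rests on the injected fish really lacking germ cells, so I first considered whether survivors could be sustaining expression weeks after the morpholino has been diluted away. Dead end is needed during the first day or so, when primordial germ cells migrate and maintain their identity. Without it they die or adopt somatic fates, and zebrafish don't replace them, so a brief knockdown gives permanent loss. At the established dose, most or nearly all properly injected fish have empty gonads. An occasional poor injection is possible, but survivors could only explain your result if ablation had failed in essentially all eighteen fish. That is very unlikely, and by 25 to 37 days it would be apparent in your sections as germ cell clusters or oocytes. A vasa probe on a spare section would document the loss, though I wouldn't expect it to alter the reading.

The other consideration is sex. Fish without germ cells develop testis-like gonads, whereas your controls will include developing ovaries and testes. This would complicate a comparison of staining intensity or cell distribution, but it doesn't undermine the observation that both transcripts are present in every fish.

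With clean sense controls, you could conclude that germ cells are not required for somatic gonad cells to express aldh1a2 or cyp26a1 at 19, 25 and 37 days. Since the germ cells are lost before the gonad forms, the soma can evidently both switch these genes on and keep them on through that period without them. Germ cells might still adjust the level of expression, which these in situs don't measure.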